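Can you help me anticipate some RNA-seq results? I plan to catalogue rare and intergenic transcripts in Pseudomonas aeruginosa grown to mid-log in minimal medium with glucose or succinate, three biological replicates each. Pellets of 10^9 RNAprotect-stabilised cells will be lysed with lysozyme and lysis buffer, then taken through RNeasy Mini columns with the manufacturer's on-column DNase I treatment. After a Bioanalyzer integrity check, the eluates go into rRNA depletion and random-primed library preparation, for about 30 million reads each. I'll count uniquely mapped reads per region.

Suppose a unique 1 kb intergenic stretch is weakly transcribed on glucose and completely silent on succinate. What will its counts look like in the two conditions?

Consider the stretch itself in a cell growing on succinate. It makes no RNA, but it is present as DNA in every chromosome. RNAprotect rapidly halts transcription and decay, so there is little opportunity for it to switch on during pelleting and lysozyme treatment. At lysis, however, at least a billion DNA copies are released alongside the RNA.

Some of those copies bind the silica. DNase then has about fifteen minutes to reach them on a heavily loaded membrane, among tangled DNA and cell polysaccharide. Most are destroyed, but a single on-column digestion commonly leaves amplifiable fragments, which elute with the RNA. They pass unnoticed through the Bioanalyzer check, which mainly assesses rRNA peaks. They are then enriched, perhaps twentyfold, as the rRNA is removed. During library preparation they can be randomly primed, copied and given adapters, after which they map uniquely, just as a transcript would.

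Very little needs to survive. Thirty million reads over a genome of about 6.3 Mb means that, if DNA supplies just 0.1–1% of reads, each kilobase receives roughly 5–50. That fraction is a rough, plausible range, and stranded chemistry may lower it. For the silent stretch to score zero reliably, DNA would have to supply less than about one read in 100,000. The background hardly matters for abundant mRNAs, but it is comparable to a rare transcript.

The stretch will therefore probably show low, nonzero counts in both conditions, perhaps several to tens of reads on succinate and that background plus a small increment on glucose. It may look constitutively weakly expressed, with its on/off difference compressed or lost. The eluates should receive an additional in-solution DNase digestion and clean-up, verified by qPCR without reverse transcriptase before depletion. Stranded libraries and a sequenced no-reverse-transcriptase control would then help separate strand-specific transcription from the even, two-stranded coverage of DNA.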